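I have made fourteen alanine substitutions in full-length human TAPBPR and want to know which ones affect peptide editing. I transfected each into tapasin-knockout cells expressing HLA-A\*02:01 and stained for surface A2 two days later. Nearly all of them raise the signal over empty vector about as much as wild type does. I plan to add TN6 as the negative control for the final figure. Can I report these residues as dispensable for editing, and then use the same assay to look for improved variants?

Not yet, because your construct can rescue A2 even when editing is defective. With its native transmembrane domain and tail, TAPBPR stays mostly in the ER and Golgi, where it probably chaperones nascent MHC-I through a more forgiving interaction. TN6 loses binding to folded MHC-I, but you should expect it to rescue broadly like wild type here. Your mutants could be doing the same.

The main fix is to change the anchor.

1. Fuse each luminal domain to the HLA-G transmembrane domain, replacing the native anchor and tail. This chimera reaches the cell surface, and its rescue depends on engaging folded MHC-I, as editing does.
2. First run empty vector alongside wild type and TN6 in both formats. Within each format, convert fluorescence to relative rescue: (mutant − vector)/(wild type − vector).
3. Check that TN6 scores high with the native anchor and near zero as a chimera, then score your fourteen chimeras. If chimeric TN6 still rescues, do not read the signal as editing.
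4. Stain for total and surface TAPBPR, since an active variant can fail through altered expression or trafficking.
5. To find improvements, mutagenize the chimera's interface and sort for high surface A2. Favor positions that tolerate mutation and substitutions that enrich more in the chimera than in the native format. Residues near the MHC-I α2 helix are a good start.
6. Confirm your conclusions with purified ectodomains. Follow fluorescent peptide loading by polarization, using a moderately stable placeholder with little spontaneous exchange. Fit a single exponential at each TAPBPR concentration and compare slopes of apparent rate against concentration.

Your existing data can still address intracellular chaperoning, ideally with a core-disrupting mutant as the inactive control. The TN6 contrast rests on overexpression in one cell line with A2, so do not skip step 2.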